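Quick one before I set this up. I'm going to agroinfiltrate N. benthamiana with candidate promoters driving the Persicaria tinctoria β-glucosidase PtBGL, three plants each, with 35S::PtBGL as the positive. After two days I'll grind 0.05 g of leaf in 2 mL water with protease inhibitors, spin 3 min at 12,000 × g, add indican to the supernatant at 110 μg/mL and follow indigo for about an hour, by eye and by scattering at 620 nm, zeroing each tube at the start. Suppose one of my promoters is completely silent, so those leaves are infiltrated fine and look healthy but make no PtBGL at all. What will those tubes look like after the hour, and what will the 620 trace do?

The way this could fool you is if a silent promoter gave a signal while your 35S positive looked perfect, since that control says nothing about background. So the question is what else in the tube could make blue or raise the 620 reading.

The first candidate is other β-glucosidases. N. benthamiana has its own, and so does Agrobacterium, but they would need to cleave indican quickly under your conditions. You have roughly 0.37 mM substrate, enough for at most about 50 μg/mL indigo, so several percent would probably have to be converted to give a visible tint. Your leaf is diluted about fortyfold, the host isn't an indican-storing plant with an enzyme specialised for it, and most bacteria should survive grinding intact and pellet in the spin. Trace hydrolysis might show after a long incubation, but it is unlikely to approach a visible level in an hour.

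The second is the extract itself. A short spin leaves some green membrane fragments, and an unbuffered extract can brown or become hazy. Zeroing removes the starting colour and turbidity, though not later changes. However, browning absorbs mostly at shorter wavelengths, and aggregation or settling in such a dilute extract should give only a small drift. That would matter for calling an extremely weak promoter, but it won't resemble the positive.

I expect the silent tubes to stay the pale green or yellowish colour they started, with no blue, and the 620 trace to stay essentially flat near zero, perhaps drifting slightly either way. The 35S tubes should turn blue-green to blue with a clearly rising trace. Go ahead as planned, and if you want to distinguish very weak from silent, an empty-vector infiltration will give you the baseline.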